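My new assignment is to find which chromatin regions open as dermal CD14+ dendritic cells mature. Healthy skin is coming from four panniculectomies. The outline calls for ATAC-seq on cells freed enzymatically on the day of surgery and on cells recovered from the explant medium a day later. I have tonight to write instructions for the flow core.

Would my two tubes hold the same cell type? With CD14 alone, they probably would not. Enzymes free both CD1c− macrophages and CD1c+ dendritic-like cells, but essentially only the second group travels into the medium. Macrophage enhancers would seem to close merely because their owners stayed in the skin.

My key instruction is therefore to **collect CD14+CD1c+ cells on both days**. Upstream, the core should keep live CD45+HLA-DR+ singlets and reject anything autofluorescent or positive for CD3, CD19 or XCR1. I will supply fluorescence-minus-one tubes each day and ask them to retain faint CD1c staining, which culture weakens. A third tube of CD14+CD1c− digest cells will show me what macrophage peaks look like.

I want a rehearsal first, because not every lab sees this clean separation. I will check yields and marker survival in collagenase, look for CD1c− cells in the used explants, and test whether they remain negative after 24 hours alone. CD80 and CD86 can confirm maturation, although some peaks may still reflect culture itself.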